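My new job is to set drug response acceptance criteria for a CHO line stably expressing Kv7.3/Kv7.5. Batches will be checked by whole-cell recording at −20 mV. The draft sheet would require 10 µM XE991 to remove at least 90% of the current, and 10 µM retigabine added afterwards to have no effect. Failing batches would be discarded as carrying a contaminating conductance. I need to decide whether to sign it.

Those limits could make me throw away good cells. With this subunit pair, I should expect that much XE991 to remove only around half the current. Retigabine then amplifies the rest to above the predrug level, so a rebound needs no contaminant. Deep block with little reversal would better describe Kv7.4.

I shouldn't just write "half" into the specification, though, because labs don't all see the same behaviour. I need values from our line on our rig.

After confirming expression of both subunits, I'll take several cells through vehicle (Iv), 10 µM XE991 until the trace flattens (Ix), and XE991 plus 10 µM retigabine (Ir), all at −20 mV. I'll note how long the flattening takes so that routine checks allow enough time. For each cell I'll calculate the residual fraction, Ix/Iv. The ratio (Ir − Ix)/(Iv − Ix) should serve for rescue, with values over one indicating overshoot. Repeating this across passages will show the normal spread.

I won't sign the draft. I'll replace both limits with ranges drawn from those recordings.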